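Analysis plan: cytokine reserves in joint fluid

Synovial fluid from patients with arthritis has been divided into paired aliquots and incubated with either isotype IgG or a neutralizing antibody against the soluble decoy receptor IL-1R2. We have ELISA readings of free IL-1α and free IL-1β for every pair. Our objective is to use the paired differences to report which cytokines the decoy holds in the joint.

Before interpreting any difference, we will test whether the antibody releases each cytokine from existing complexes. Immobilized IL-1R2 will be preloaded with one cytokine, incubated with antibody or isotype at constant cytokine concentration, washed, and probed for retained cytokine. After background subtraction, the fraction displaced is 1 − (antibody signal / isotype signal).

An antibody can free one ligand and leave another bound despite overlapping sites. We will therefore report an unchanged cytokine as inconclusive unless its displacement is demonstrated. Only then will we consider a small reserve or rapid loss after release.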